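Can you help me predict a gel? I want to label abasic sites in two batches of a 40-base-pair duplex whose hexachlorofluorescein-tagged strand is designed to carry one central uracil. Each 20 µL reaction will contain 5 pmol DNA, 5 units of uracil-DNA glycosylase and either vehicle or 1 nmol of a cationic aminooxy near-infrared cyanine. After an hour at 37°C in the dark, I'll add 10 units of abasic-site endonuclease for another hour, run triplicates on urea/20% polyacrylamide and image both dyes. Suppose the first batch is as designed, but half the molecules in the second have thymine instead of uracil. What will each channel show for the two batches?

I'll put the amounts side by side first. DNA is at 0.25 µM and probe at 50 µM, a 200-fold excess over sites in the first batch and 400-fold in the second. Five units of glycosylase should remove 5 pmol of uracil within minutes, and the endonuclease is also ample. Oxime formation is the slow step: labelling half the sites in an hour requires roughly 4 per molar per second. Simple aminooxy compounds are slower at neutral pH, although attraction to DNA should help this cationic one. I can't assume complete labelling, but the probe is not depleted, so the same fraction of sites, f, should be captured in both batches.

Could that attraction also make undamaged DNA fluoresce? To erase the batch difference, dye would have to stay attached in amounts rivalling the covalent label. Intact DNA offers no aldehyde, and urea, strand separation and the electric field should strip off a noncovalently bound cation. Spontaneous abasic sites over two hours should affect well under 1% of strands. I expect little background.

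With vehicle, then, the hexachlorofluorescein channel should show nearly all of the first batch cut to a fragment of about 20 nucleotides. The second should be half fragment and half intact 40-mer, because thymine is not excised. Neither will have a near-infrared DNA band.

With probe, captured sites resist cleavage. In the hexachlorofluorescein channel, the first batch will have a fraction f at full length, perhaps slightly retarded by the dye, and the rest cut. The second will have half as unmodified 40-mer, f/2 as adduct, and half as much fragment as the first. If capture is efficient, both will look almost entirely full length. In the near-infrared channel, only the full-length adduct will appear as a DNA band, and it should be about half as bright in the second batch.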